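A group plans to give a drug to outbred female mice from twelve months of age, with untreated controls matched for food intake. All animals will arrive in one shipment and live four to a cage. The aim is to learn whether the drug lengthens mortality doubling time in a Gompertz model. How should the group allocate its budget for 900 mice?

Accidental dieting is the usual worry, but intake is matched. The weakness is that a fine distinction will be judged using only evidence internal to one setup. Such evidence cannot show what happens when the setup changes. In computational chemistry, a ring can be labelled antiaromatic by a calculation with healthy diagnostics, yet nonaromatic by another method, for reasons still unsettled.

The fixed setup here is the shipment and its husbandry. Adding mice tightens the intervals without revealing variation between cohorts. The fitted parameters probably also compensate for each other, so that a few extra early deaths on the drug raise the baseline, flatten the slope and imitate slower aging.

The split between slope and baseline can change sharply between cohorts despite tiny P values and matching hazard ratios. The group should therefore budget for at least two independently started cohorts, each with controls and enough mice to estimate the slope. Fit them separately from treatment onset, and compare slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then likewise for baseline. Claim slower aging only if the slope effect recurs with similar direction and size.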